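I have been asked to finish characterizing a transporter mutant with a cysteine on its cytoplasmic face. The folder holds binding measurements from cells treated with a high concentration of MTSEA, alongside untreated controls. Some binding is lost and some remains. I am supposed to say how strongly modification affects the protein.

The remaining binding could belong to transporters the reagent never reached, since even millimolar MTSEA may enter cells too poorly. I will repeat the MTSEA series at increasing digitonin doses, wash, and compare each with reagent-free cells given equal detergent. I want the lowest dose at which inhibition is maximal, provided that detergent alone leaves clear, specific membrane binding. Only there can I interpret the size or speed of the effect. I will consider it truly partial only if neither more detergent nor more reagent deepens it.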